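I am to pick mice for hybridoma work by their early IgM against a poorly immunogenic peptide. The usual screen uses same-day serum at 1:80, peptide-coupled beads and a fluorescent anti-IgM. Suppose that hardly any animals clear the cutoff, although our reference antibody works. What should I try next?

My instinct is to add more serum, but that raises every ingredient together, including any that hinder detection. Seawater extracts show how one ingredient can mask another: when separately collected extracts are pooled, one class of surfactant hides another from the measuring dye.

For me the hindrance could be complement, which probably shields bound IgM from the secondary. I might reject mice that have responded.

Complement can cut the signal two- to tenfold, and weak IgM may escape detection at any dilution until the serum is heated. So I will try 56°C for 30 minutes, then test from 1:20 to 1:160. This does not help in every laboratory, so untreated aliquots will run alongside. I will switch only if heated sera stand further above a cutoff recalculated from about 25 equally heated negatives.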